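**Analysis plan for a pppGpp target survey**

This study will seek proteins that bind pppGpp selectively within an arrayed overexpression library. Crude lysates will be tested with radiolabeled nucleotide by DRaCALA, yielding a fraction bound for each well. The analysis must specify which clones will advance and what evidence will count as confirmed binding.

All lysates will be measured with and without 100 µM unlabeled GTP. Restricting competition to initial hits could exclude a true binder that is narrowly subthreshold without GTP but highly ranked with it. That improvement rests on one target and may stem from reduced background or between-run variability. Scores will equal (fraction bound − plate mean)/plate standard deviation, computed per condition. Because GTP also removes many hits, agreement will not be required. Any clone exceeding 2.5 in either condition will advance to confirmation by purified-protein binding curves.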